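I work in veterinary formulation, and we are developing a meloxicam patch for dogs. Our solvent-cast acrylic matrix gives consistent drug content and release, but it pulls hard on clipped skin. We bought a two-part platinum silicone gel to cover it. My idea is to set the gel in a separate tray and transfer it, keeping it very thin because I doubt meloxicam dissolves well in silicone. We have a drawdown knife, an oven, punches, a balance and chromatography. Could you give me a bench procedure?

Apply the gel to the matrix while it is still liquid and cure it in place. Transferred gel can hold so weakly to acrylic that it stays on the dog. Liquid silicone probably does better because it wets the surface before it crosslinks.

1. Begin with an evenly cast matrix and dry it thoroughly, trying 80 °C for one hour. Confirm by gas chromatography that residual solvent is under 1%. Leftover solvent and uneven casting can both interfere with the cure.
2. Let the sheet cool and tape it flat, drug side up, to a carrier that tolerates heat. Paper resists warping.
3. Combine the silicone parts 1:1, assuming your grade specifies that ratio. Use a centrifugal mixer, or stir and degas. Allow roughly 30 minutes of working time at 25 °C.
4. Using a knife wider than the matrix, draw down 15–20 mg/cm². At 10 mg/cm² or less, the layer may cure poorly and separate.
5. Heat at 80 °C for 20 minutes or 100 °C for 10 minutes.
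6. Punch equal discs from coated and uncoated sheet, and divide the mass difference by the disc area. Adjust the gap accordingly. Expect 400–600 µm to give very roughly 10–20 mg/cm², depending on your coater and the layers beneath.
7. Roll a low-density polyethylene liner onto the cured surface and cut the patches. You do not need fluorosilicone.
8. Before making a full batch, press several onto a test surface and pull them off. If they smear or leave gel, examine drying, coat weight and cure.
9. Measure drug content and release in replicate at two coat weights. Poor solubility in silicone alone does not justify a thinner layer.

These settings were developed for pirfenidone in DURO-TAK 87-2852 under Liveo MG 7-9850, and the evidence against transfer is qualitative. Include a transferred sample in your peel check. Meloxicam needs its own small trial for heat tolerance and catalyst inhibition, particularly as some sulfur compounds poison platinum. Use on wounds would also require validated sterilization and safety testing.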